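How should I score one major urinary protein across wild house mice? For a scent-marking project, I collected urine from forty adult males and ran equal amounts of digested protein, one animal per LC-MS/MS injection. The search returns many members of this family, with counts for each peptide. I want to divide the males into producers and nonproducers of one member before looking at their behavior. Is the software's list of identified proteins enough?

No. Animals without the gene can still show several peptides assigned uniquely to it, even at a 1% false discovery rate. A two-peptide filter may therefore admit nonproducers, and waiting for zero hits may exclude nobody.

First check that enough peptides match only your target to span the mature protein. Some urinary proteins are too alike for this, and you also need clear producers.

Pool those peptides across mice to define the scorable residues. For each mouse, compute 100 × residues covered by exclusive peptides / scorable residues. Plot this against the mean count of the same non-overlapping peptides, chosen along the region.

If two clusters appear, separate them at the gap. Producers have almost full coverage and strong signal throughout, while probable nonproducers have scattered traces. Leave intermediate or conflicting cases unassigned, and use abundance if there is no gap. Check that an abundant, universally expressed relative stays level, and gauge background with a known negative if possible.

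This approach has had little validation, so verify some calls with full-length liver transcripts.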